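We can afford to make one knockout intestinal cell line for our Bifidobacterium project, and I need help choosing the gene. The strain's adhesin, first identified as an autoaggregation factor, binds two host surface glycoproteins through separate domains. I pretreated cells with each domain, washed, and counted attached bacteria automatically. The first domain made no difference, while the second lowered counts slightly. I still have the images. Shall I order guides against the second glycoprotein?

Hold the order, because these counts cannot yet rank your targets. A domain from an autoaggregation factor might occupy its glycoprotein and then tether bacteria through their own adhesin. The more important ligand could thus appear irrelevant, whether or not your buffer contained added zinc.

1. Reopen the images and score, blind to treatment, the fraction of bacteria in clumps. Extra clumping with an unchanged total would make that negative result unreliable.
2. Obtain a different binding protein for each glycoprotein, ideally one that covers the same site and binds nothing else. This step matters most.
3. Test these alongside buffer, both original domains and a nonbinding relative, at equal protein molarity, in at least three independent cultures. Include adhesin-negative bacteria for background.
4. Calculate 100 × treated mean / buffer mean per culture, and score clumps again.

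Knock out the glycoprotein whose independent blocker gives the larger specific reduction, after titrating both. Tethering is only a proposed mechanism with little evidence behind it, so also check whether either immobilised domain selectively captures adhesin-bearing bacteria.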